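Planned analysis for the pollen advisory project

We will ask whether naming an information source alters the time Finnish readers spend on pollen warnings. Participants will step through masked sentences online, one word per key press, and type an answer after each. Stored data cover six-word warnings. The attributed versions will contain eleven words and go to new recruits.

Stored times will not serve as the baseline. In the equivalent online Czech task, groups given lengthened sentences spend roughly a quarter less time on unchanged words. Should Finnish behave likewise, attribution would falsely appear to speed reading.

We will therefore pilot length alone, randomizing concurrent recruits to short or neutrally extended warnings and comparing shared-word log times without subtracting individual baselines. If the confidence interval excludes a meaningful difference, both original conditions will run together. Otherwise, we will first try eleven-word unattributed controls, collected alongside the attributed warnings.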